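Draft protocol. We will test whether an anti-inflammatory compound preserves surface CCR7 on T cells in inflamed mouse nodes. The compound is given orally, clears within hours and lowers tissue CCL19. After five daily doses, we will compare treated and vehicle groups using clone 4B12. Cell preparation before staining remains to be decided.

Comments. The treatment changes something that attaches to the measured protein. Attachments can shield an antibody's site and lower the reading. On blots, sugars weaken one antibody's detection of the lipid carrier ApoE, possibly in this way. Here, vehicle samples could be shielded more, earning the compound false credit for preserving receptors.

CCL19 can block 4B12 binding to CCR7. Results differ between laboratories, so check as follows.

1. Divide each mouse's cells into two cold aliquots.
2. Mock-wash one, and give the other ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds.
3. Neutralise immediately, wash twice and stain with a viability dye included.
4. Claim preservation only if the difference survives stripping.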